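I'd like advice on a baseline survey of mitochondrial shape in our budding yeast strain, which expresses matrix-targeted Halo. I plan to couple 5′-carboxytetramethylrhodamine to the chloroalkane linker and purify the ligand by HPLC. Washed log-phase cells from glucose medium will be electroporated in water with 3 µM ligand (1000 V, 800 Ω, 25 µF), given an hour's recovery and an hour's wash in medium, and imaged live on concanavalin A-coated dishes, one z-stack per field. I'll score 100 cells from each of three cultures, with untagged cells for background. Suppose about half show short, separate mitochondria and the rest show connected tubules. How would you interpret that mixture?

I would suspect fragmentation caused by the labelling, and would not report that mixture as your strain's baseline.

Healthy log-phase yeast in glucose mostly have connected tubules, and fragmentation is a common response to stress or death. Half is far too many to dismiss, especially after two hours in medium, when cells that survived the pulse should largely have recovered. A single z-stack is unlikely to cause that much damage. The unusual ingredient is your 5′-carboxy ligand, since the standard tetramethylrhodamine Halo ligand is the 6′ isomer. Isomers need not be equally well tolerated, and HPLC purity cannot establish that yours is harmless. Using untagged cells for background only measures stray fluorescence.

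Make or buy the 6′ ligand, then use matrix-targeted GFP to compare untreated cells, cells pulsed without dye, and cells pulsed with each isomer, checking viability too. If fragmentation follows the 5′ ligand, run the survey with the 6′. Only if untreated cells show the same mixture should you attribute it to the strain.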